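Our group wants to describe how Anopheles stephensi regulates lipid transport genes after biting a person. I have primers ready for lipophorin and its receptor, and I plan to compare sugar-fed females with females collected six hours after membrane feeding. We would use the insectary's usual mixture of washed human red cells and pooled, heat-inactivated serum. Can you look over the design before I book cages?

Add a matched meal with unheated serum. Heating is a treatment in itself and can alter lipid metabolism transcripts, so your design could misrepresent a bite. Evidence comes from Aedes, so measure the effect in Anopheles. Divide each donor's fresh serum, give half 30 minutes at 56°C, and combine each portion 1:1 with identical washed cells. Feed both concurrently with the sugar controls. Estimate all three contrasts with confidence intervals. Unheated against sugar addresses your question, unheated against heated isolates heating, and heated against sugar describes only the insectary diet.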